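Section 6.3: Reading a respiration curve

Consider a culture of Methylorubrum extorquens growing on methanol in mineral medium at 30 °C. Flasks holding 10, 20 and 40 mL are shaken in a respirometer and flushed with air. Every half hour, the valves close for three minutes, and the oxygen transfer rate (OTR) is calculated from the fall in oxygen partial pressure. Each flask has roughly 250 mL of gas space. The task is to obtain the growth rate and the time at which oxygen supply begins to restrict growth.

The expected shape depends on the feed gas. When it contains only a few percent oxygen, respiration removes an appreciable share of the headspace supply, both during closures and across cycles. This probably helps round the curve over several hours, so that the plateau arrives well after unrestricted growth ends. These flasks receive air, in which depletion is usually negligible. The ordinary reading, an exponential rise ending in a sharp corner, therefore applies.

1. Estimate the ceiling. Transfer follows OTR = kLa × (C* − C), where kLa is the transfer coefficient, C* is the oxygen saturation concentration and C is dissolved oxygen. As C approaches zero, OTR reaches kLa × C*. Use the kLa appropriate to each fill.

2. Treat C* as constant. The fraction of oxygen lost per closure is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). For an assumed OTR of 0.040 mol/L/h, with 0.010 L of liquid, a 0.05 h closure, RT of 25.2 L·bar/mol, 0.21 bar of oxygen and 0.25 L of gas, this is only about 1%.

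3. Fit the growth rate. Plot ln(OTR) against time and fit the straight section between the lag and the corner. Its slope is the specific growth rate, provided that oxygen uptake per unit of biomass is steady.

4. Read the onset of oxygen limitation at the corner, where the exponential rise meets the plateau. No allowance for a long shoulder is needed.

5. Compare the fills. Under transfer limitation, larger volumes reach the corner earlier and plateau lower, while their exponential slopes agree. A flask that peaks and falls below its predicted ceiling may have exhausted its methanol before oxygen became limiting.

Report the growth rate, fitting interval, corner time and plateau height for each fill.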